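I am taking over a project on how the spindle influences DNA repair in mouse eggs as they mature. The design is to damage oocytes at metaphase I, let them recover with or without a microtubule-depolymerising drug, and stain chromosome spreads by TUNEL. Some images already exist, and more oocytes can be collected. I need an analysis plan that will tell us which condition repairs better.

The usual approach is to treat the largest fall in TUNEL as the best repair, but that can put the impaired group first. Damaged bivalents recovering without microtubules lose their organisation, and their signal can sink below the control's while breaks remain. A drug-only control lacks the damage, and an immediate sample lacks the recovery, so both can pass. My validation has to use oocytes damaged and then recovered in the drug.

First, I will collect six groups, covering undamaged, freshly damaged and recovered oocytes with and without drug, and set aside part of each for comets.

Second, I will record what fraction of bivalents are cruciform and what fraction have normal SMC3 and SMC4 axes. If groups differ structurally, I cannot trust their relative brightness.

Third, I will measure damage by alkaline comet, which lyses the cells and needs no labelling enzyme. It picks up single-strand lesions too, so conclusions specific to double-strand breaks need a neutral run.

Fourth, I will compute (recovered − undamaged)/(freshly damaged − undamaged) per replicate for each assay. A smaller remaining fraction by TUNEL counts as better repair only when the comet agrees. Dim, disorganised bivalents alongside lasting tails mean undetected damage.

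Fifth, I will check the chromosome-to-pole ratio of phosphorylated MDC1. Its rise after damage depends on microtubules, and weak recruitment would make faster repair implausible. Taxol offers a contrast in which microtubules are stabilised and structure is better preserved.

For now, I can inspect the existing images and describe any extra drop in disorganised spreads as probable under-labelling, without claiming impaired repair either. Restricted enzyme access is an inference, and the evidence concerns nocodazole in mouse oocytes. With another drug, these same steps will test whether the problem occurs.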